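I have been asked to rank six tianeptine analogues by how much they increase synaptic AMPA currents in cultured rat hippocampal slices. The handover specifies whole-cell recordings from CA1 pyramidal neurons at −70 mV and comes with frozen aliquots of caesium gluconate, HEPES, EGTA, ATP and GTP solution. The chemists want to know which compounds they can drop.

My worry is that these aliquots could make a good compound look dead. Tianeptine seems to lift polyamine block from calcium-permeable AMPA receptors. If my pipette drains the polyamines first, currents could double or more before dosing, and I would be ranking compounds against a ceiling. I will remake the solution with 100 µM spermine, although I never leave −70 mV.

Will that carry over to cultures? Support comes largely from young mouse tissue, and not every lab agrees. I should first run 50 µM tianeptine on alternating cells with and without spermine, blocking GABA-A and NMDA receptors. Before dosing, I will divide the mean response at minutes 10–15 by that in the first 30 seconds after break-in. I want a value near one. Then I can read the drug effect 10–20 minutes into application.

Tianeptine's enhancement, like that of δ agonists, should survive GABA-A blockade. Direct µ enhancement is contested, so any µ-preferring analogue also gets field recordings with inhibition intact and blocked.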